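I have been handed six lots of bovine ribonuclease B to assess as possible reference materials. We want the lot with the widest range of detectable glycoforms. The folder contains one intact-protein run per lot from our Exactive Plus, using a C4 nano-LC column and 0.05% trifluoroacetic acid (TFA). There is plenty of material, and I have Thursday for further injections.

Before counting anything, I need to remove bound TFA, which creates false species and weakens real ones. My instinct is to raise in-source collision-induced dissociation, but on this instrument even 100 V can leave adducts untouched. I will use All Ion Fragmentation (AIF) at just 10 eV. It acts in the nitrogen-filled collision cell, possibly transferring energy better, and should leave only a few percent.

I have no subunits to separate, so I can also change completely to 0.05% difluoroacetic acid (DFA). A blend or a lower TFA concentration would still give adducts.

This advice has had little testing, so I will run each activation setting on and off in triplicate. For an abundant, a middling and a faint glycoform, I will divide satellite intensity by unadducted intensity. Satellites sit one to three steps of 113.993/z higher for TFA, or 96.002/z for DFA, where z is charge. I will also check that AIF does not shift intensity toward smaller glycans. Then I can rank lots by the clean glycoforms present in all three injections.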